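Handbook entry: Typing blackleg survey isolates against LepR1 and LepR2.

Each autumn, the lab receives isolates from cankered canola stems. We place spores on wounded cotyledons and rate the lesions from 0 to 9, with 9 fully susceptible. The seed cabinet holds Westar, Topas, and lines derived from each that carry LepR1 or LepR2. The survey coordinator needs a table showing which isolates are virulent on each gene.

1. Sow the homozygous, single-gene Topas lines from verified lots. This choice matters most. A Westar-derived background can weaken resistance until an avirulent isolate scores 7 or more, so calling every mean above 6 virulent produces false reports. Verification matters because packets sharing a name can differ in their genes.

2. Put every isolate on the parent without resistance genes too. Repeat the test if the parent does not exceed about 8 by day 14. Poor inoculum can imitate resistance, as can cultivars that slow the fungus nonspecifically.

3. Calibrate each line with several known avirulent isolates and one virulent isolate. Expect roughly 2–5 and above 8, respectively, and set each gene's cutoffs from these controls. Never rely on one avirulent control, because a weak line can hold one isolate near 3 while letting another avirulent isolate spread.

4. Rate about 32 lesions across eight seedlings on days 10 and 14, and examine their spread. Restricted lesions that later collapse, or resistant and susceptible lesions together, suggest weak expression. Simply reading earlier is no cure, since avirulent isolates may already have passed 6.

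5. Enter "virulent" only when disease on a validated line approaches that on its parent. A clear result on such a line needs no further background.

6. Enter "undetermined" for any high score from a weak or unvalidated line, and retest against the same gene in a strong background. Clear resistance there, with a fully diseased parent, means avirulence. While waiting, do not assume either outcome, announce breakdown, or advise abandoning the gene, because the first score fits both explanations.

7. Name the host line beside every call, and never adjust scores arithmetically between backgrounds. The guide ranges rest on limited evidence and the mechanism is unknown, so check them against our own controls. State that cotyledon results do not establish field performance.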